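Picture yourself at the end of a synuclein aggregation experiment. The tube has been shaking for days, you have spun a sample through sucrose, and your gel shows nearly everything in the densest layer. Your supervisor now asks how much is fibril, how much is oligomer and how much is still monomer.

You'll want to answer, "It's nearly all fibril." But dense oligomers can sink just as far. Fortunately, they can stay suspended in ordinary buffer after half an hour at 100,000g, while fibrils pellet. So do that spin first, and count the protein lost from solution as fibril. Then put the supernatant on your gradient. Whatever runs like fresh monomer is your monomer, and everything below is oligomer, even at the bottom. We know this mainly from one variant, so test every sample and inspect the pellet and bottom layer by electron microscopy.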